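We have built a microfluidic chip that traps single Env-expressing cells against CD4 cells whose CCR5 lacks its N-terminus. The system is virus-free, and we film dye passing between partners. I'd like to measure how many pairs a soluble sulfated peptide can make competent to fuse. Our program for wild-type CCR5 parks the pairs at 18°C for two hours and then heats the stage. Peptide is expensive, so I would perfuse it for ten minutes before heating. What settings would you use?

Load the cells in 200 μM peptide and keep it there throughout, saving money through smaller volumes. The slow event appears to be engagement of the clipped receptor, which needs bound peptide, so a brief pulse forfeits the benefit of parking. Raise the stage to the warmest temperature that still prevents fusion with peptide, probably 27°C, because this receptor engages poorly at 18°C. Wait two hours, then film for two at 37°C. This timing is not established for every Env, so keep one late-pulse channel as a check.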